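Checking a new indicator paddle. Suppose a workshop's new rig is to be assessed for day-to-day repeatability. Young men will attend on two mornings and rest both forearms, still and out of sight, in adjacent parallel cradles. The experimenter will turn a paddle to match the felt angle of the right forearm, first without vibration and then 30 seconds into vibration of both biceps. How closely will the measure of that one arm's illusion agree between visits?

Set the left cradle outward, perpendicular to the right and at its original elevation, for both visits. A paddle does not by itself isolate one arm. With parallel forearms, vibrating the left biceps too makes the right arm's extension illusion about 2–3° smaller, roughly a fifth, so the rig could repeat well while consistently reading low. Rotation removes most of this influence, though a trace may stay.

Score each illusion as the change from the unvibrated judgement. Record the cradle positions, restore them on the second morning, and assess repeatability from each man's between-day difference.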